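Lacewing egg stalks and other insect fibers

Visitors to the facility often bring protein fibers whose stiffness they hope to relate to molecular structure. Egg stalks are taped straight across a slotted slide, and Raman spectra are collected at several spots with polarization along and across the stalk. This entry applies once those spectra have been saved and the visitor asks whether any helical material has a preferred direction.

1. Keep the whole 1150–1750 cm⁻¹ range. This choice matters most. Aligned α- and 3₁-helices have opposite anisotropies near 1658 cm⁻¹, so a fiber holding both can seem unoriented in amide I. The bands at 1266, 1241 and 1416 cm⁻¹ can expose that hidden order.

2. Fit the two polarizations jointly with Gaussian–Lorentzian peaks, tying positions, widths and shapes. Do not normalize them separately, because their intensity difference is the measurement.

3. Model the overlaps, so that other structures are not counted as helix. Amide I needs coil at 1640, helix at 1658, sheet at 1671, and turns at 1684 and 1698 cm⁻¹. Amide III needs roughly six peaks, among them 1241 and 1266 cm⁻¹. Include 1416 cm⁻¹ and adjacent peaks.

4. Convert heights to P = (I∥ − I⊥)/(I∥ + I⊥). Crowded fits can be unstable, so estimate errors from replicate spots and about 15 restarts, varying initial positions and widths by ±5 cm⁻¹ and heights by 10%.

5. Check for artifacts. Coil should be close to zero, sheet bands should have similar magnitudes, and 1266 cm⁻¹ should tolerate changes in neighboring widths.

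6. Read the bands together, since sheets alone can make 1241 cm⁻¹ positive. Near-zero helical amide I with clear polarization at 1266 and 1416 cm⁻¹ indicates oriented helices, probably of both kinds. For axial helices, positive amide I with negative amide III points to mainly α, and the reverse to mainly 3₁. Reserve "consistent with random" for well-determined zeros in every helical band. Log other outcomes as inconclusive.

7. State the limits, so that visitors do not overinterpret the numbers. Signs are more trustworthy than magnitudes, and helix proportions cannot be separated from degree of alignment. Two polarizations presume axial symmetry and may overlook certain tilts.

8. Corroborate a mixed result, because the cancellation is so far an inference from one silk. Polarized infrared near 1265 cm⁻¹ checks orientation, and solid-state ¹³C NMR can support the presence of both helices.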